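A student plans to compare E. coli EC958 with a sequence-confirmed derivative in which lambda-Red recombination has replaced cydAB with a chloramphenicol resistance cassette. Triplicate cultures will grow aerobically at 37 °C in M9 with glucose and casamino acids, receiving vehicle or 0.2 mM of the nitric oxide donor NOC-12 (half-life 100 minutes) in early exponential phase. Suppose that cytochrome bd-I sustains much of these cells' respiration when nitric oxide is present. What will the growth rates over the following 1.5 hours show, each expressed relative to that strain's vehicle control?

The mutant carries a resistance cassette and has no complemented partner, so one might ask whether its response could come from strain construction. To mislead here, a neighbouring-gene effect or stray mutation would have to alter nitric oxide sensitivity specifically, since any general growth cost is largely removed by comparing each strain with its own vehicle control. The gene immediately downstream, cydX, encodes another subunit of the same oxidase, so disturbing it adds little once cydAB is gone. The replacement is sequence-confirmed, and a chance mutation that cancels the loss of a major respiratory enzyme is unlikely. Construction effects therefore give no reason to change the prediction.

With a 100-minute half-life, about 46% of the NOC-12 decomposes over 1.5 hours, supplying nitric oxide throughout the measurement. Nitric oxide inhibits the haem-copper oxidase cytochrome bo′, whereas bd-I recovers rapidly because nitric oxide dissociates from it quickly. The wild type can therefore maintain much of its respiration. The mutant loses that capacity and must depend more on inhibited oxidases and lower-yield fermentation of glucose while Hmp detoxifies the nitric oxide.

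The mutant's growth rate will fall to a clearly smaller fraction of its vehicle control than the wild type's does. The wild type should continue growing with a milder reduction, although the exact percentages cannot be predicted from these details.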